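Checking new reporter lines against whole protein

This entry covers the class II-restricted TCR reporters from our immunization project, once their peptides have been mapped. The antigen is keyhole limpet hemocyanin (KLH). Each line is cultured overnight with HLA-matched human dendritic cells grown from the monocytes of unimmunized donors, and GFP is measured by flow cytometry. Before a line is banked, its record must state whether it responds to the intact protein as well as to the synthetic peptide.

1. Confirm where the antigen comes from, because this decides what counts as background. Presenters that express an antigen themselves may activate reporters without loading, hiding true recognition in a flat ratio. Such targets call for HLA blockade and isotype on unloaded cells, plus a comparison with monocytes or PBMCs. KLH is a mollusc protein that human cells cannot make, so use the standard assay.
2. Load dendritic cells with KLH during overnight LPS maturation. Mature an unloaded portion in parallel so that only the antigen differs.
3. Plate 50,000 reporters with 50,000 dendritic cells in replicate. Include cognate peptide to show that the line works, reporter alone to reveal tonic signaling, and an irrelevant TCR to measure nonspecific activation.
4. Score percent GFP-positive cells against the unloaded wells. Record a rise beyond replicate variation and the irrelevant control as recognition of processed KLH.
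5. Record a peptide-only response as probable poor processing only when background is low and the KLH activates another line, since failed loading looks the same.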